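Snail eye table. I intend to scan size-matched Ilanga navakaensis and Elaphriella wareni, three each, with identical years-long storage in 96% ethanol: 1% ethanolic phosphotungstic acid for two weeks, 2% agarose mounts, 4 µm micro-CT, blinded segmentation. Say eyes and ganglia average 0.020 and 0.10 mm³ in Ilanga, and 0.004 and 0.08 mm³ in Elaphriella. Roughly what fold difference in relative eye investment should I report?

Your scan responds mainly to tungsten bound to protein, so the volumes describe whatever has a visible stained boundary. Retina, vitreous material and neighbouring muscle can all take up PTA, while a poorly stained interior can look like empty space. You could therefore undercount a reduced eye, or include the interior in one species and omit it in the other. However, even 0.004 mm³ corresponds to a sphere about 200 µm across, or roughly 50 voxels, and two weeks should be ample for staining such small, superficial structures. Loss of pigment wouldn't hide an eye from PTA. A one-voxel error around the whole surface would change its volume by roughly 12%, so with the same anatomical boundaries in both species, this is a modest uncertainty.

Ethanol and PTA could also shrink eyes and ganglia unequally. Shrinkage common to both organs cancels within each animal, and an organ-specific effect shared by both species cancels between them. Only a difference that depends on both organ and species survives. If relative investment were really equal, Elaphriella's 0.08 mm³ ganglia would go with eyes of about 0.016 mm³. To read 0.004, those eyes would have to lose an additional 75% of their volume, or about 37% in every dimension. That is implausible for related, size-matched snails with identical storage and staining, and collapse on that scale should show as folding or gaps in the slices.

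Report about fourfold greater relative eye investment in Ilanga navakaensis. Its eye-to-ganglion ratio is 0.020/0.10 = 0.20, against 0.004/0.08 = 0.05 in Elaphriella wareni. The absolute eye volumes differ fivefold, so label the fourfold figure as eye volume relative to ganglion volume, measured in ethanol-preserved, PTA-stained specimens.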